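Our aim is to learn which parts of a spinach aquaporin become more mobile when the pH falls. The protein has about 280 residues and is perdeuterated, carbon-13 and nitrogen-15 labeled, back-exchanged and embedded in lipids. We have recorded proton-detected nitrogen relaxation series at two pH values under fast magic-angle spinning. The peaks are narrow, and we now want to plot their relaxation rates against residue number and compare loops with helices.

Each decay curve comes from an amide peak, which gains a residue number only through links to its neighbors. The usual six 3D spectra supply those links by carbon matching. At this size, coincident amides and similar carbon shifts can restrict automated assignment to about a quarter of the sequence, leaving our mobility map mostly blank.

We will therefore book a linking pair together with those six. If short tests after (H)CANH show enough signal, we will collect 4D (H)COCANH and (H)(CO)CACONH. Our alternative is the nitrogen-linking 3D pair, (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Either could bring coverage to around half, and collecting both is unlikely to add much.

That forecast is tentative, especially for helical proteins. We will test it by running FLYA on progressively larger sets of peak lists, moving to manual work when gains flatten.

Rates will be mapped only for resolved amides whose assignments we have confirmed in the spectra. Gaps will be reported as unknown, since additional dimensions cannot restore signals erased by motion or incomplete back-exchange.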